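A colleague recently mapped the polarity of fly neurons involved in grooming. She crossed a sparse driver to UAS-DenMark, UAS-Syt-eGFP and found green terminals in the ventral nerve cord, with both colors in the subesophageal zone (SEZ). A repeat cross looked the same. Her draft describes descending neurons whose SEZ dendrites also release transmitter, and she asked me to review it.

Reading two colors as a mixed arbor is customary, but this reporter can stain the SEZ green regardless of the driver. Her repeat cross would simply repeat that error. I advised reporting likely SEZ input and nerve cord output, with the SEZ puncta noted as possible reporter background. Because the artifact is poorly documented, she should test her stock by crossing it to flies lacking Gal4 and processing those brains identically beside her own. She can claim local output if puncta follow her neurons' branches and clearly exceed those controls.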